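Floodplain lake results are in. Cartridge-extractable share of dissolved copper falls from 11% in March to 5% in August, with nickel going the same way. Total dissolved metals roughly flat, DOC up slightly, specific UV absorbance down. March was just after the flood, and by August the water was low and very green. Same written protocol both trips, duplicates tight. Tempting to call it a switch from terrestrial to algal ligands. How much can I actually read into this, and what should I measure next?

You can say that copper and nickel became less extractable as the organic matter became less aromatic. An algal contribution is plausible, but two dates cannot establish a ligand switch, and the cartridge missed 89 to 95% of the copper, much of which is probably still organically bound.

I would work in this order:

1. Check loading pH on both trips. A bloom can push it above 9, reducing retention of organic acids in unadjusted samples. Extract one water at both pH values to see whether that alone reproduces the drop. If you load PPL unadjusted, add a portion at a measured pH of 2, now and on future trips. This fixes the loading pH and should recover more copper and nickel from fresh water, because better ligand retention outweighs dissociation, though native complexes may not survive intact.
2. Compare carbon recovery, blanks, cartridge lots and holding times, since tight duplicates cannot reveal a bias between trips. Steady metal-to-carbon ratios in the extracts suggest that you simply retained less material. A second cartridge in series tests for breakthrough.
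3. Measure fluorescence spectra, absorbance slopes and chlorophyll. More protein-like fluorescence would support algal input, while steeper slopes without it would favour photobleaching, which also lowers specific UV absorbance. Check iron too, as it can inflate floodwater absorbance.
4. Measure copper ligand concentration and strength by competitive ligand exchange voltammetry, ideally from flood through bloom, including the inflowing river.

For now, I would write that the decline "coincided with a shift towards less aromatic organic matter, consistent with reduced terrestrial influence and greater in-lake production or processing".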